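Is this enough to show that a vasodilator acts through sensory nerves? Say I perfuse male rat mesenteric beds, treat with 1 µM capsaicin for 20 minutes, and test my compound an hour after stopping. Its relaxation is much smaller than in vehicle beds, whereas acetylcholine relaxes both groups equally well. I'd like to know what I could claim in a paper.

The usual approach takes unchanged acetylcholine relaxation as proof that capsaicin spared the endothelium, but at one hour that control misses a major loss. Capsaicin releases calcitonin gene-related peptide (CGRP) from sensory nerves, which opens endothelial pannexin-1 channels and nearly abolishes acetylcholine-evoked nitric oxide (NO). A prostanoid replaces the NO, keeping the total normal. Your compound might simply need endothelial NO.

**Isolate the NO component.** Use capsaicin and time-matched vehicle beds at the time you would give the compound. Perfuse 10 µM indomethacin for 15 minutes and leave it in. Contract with 70 mM KCl, replacing equimolar sodium, to remove hyperpolarization-dependent relaxation. Don't skip the indomethacin, or the masking persists. Give 100 nM acetylcholine for one minute and express relaxation as a percentage of the pressure rise. If it is preserved, proceed with your interpretation. If you cannot run this test, assume NO is impaired.

**Locate any deficit.** Give the NO donor SNAP at 300 nM for two minutes. Normal relaxation implicates the endothelium. A weak response means the muscle or preparation needs troubleshooting.

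**Retest the compound.** For an endothelial deficit, first try phenylephrine-contracted beds with indomethacin and 100 µM nitro-L-arginine (at least 45 minutes). At matched tone, calculate vehicle relaxation minus capsaicin relaxation. This has not been validated, but a surviving difference supports a neural component. No difference leaves the question open, as nerves could work through NO.

**Confirm without capsaicin.** CGRP(8–37) at 300 nM tests CGRP receptor involvement, though it would also block a direct agonist. To denervate, apply 10% phenol in ethanol to the superior mesenteric artery for 20 minutes under anesthesia, and compare with saline shams seven days later. This damages sympathetic nerves as well.

With the data you describe, write "capsaicin-sensitive dilation," and run the NO test next.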